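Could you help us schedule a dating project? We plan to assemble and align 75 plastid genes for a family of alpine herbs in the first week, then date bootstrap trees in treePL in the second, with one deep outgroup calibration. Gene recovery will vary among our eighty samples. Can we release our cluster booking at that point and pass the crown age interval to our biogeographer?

Your timetable passes through data preparation once, and measures uncertainty only afterwards. Whatever would have come out differently on a second pass is then missing from the error bars. Brain imagers face this with a denoising program that starts from a random seed: resampling subjects from one run hides how far a rerun would move the result.

For you, the first week is that single run, although what needs changing is the method rather than a seed. Your biogeographer would receive a deceptively tight interval, and might tie the family's origin to a geological event that an equally reasonable alignment would miss.

Please keep the booking. With the reads, fossil and backbone unchanged, reprocessing can move a plastid crown age by well over half. That experience comes from a single family, so allow time to measure your own shift. In the first week, produce two alignments, one of them codon-aware, and cut each at roughly 15%, 50% and 80% gene completeness, preserving the samples that define the crown and calibrated nodes. Then budget for six dating jobs, each with new branch lengths, cross-validated smoothing and bootstraps under the same calibration. Hand over all six results, with a preferred one chosen by data quality and the range across them as the headline.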